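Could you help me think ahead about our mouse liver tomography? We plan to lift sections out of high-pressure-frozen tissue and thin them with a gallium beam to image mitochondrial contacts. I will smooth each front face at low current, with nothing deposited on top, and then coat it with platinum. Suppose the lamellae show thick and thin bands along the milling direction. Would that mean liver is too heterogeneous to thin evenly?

Not necessarily, because preparation could also produce those bands, called curtains. In Arabidopsis root lift-outs, gentle polishing with a bare top leaves too much curtaining. Capping the top with organometallic platinum, polishing at 1 nA and then coating the face gives continuous protection and minimal streaking. Results differ between labs, and liver needs its own check. If bands appear, run that whole sequence beside sections polished at 1 nA before capping. Adopt it if the sections capped first are smoother, use either order if both are smooth, and examine the coat, contamination and tissue if both streak alike.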